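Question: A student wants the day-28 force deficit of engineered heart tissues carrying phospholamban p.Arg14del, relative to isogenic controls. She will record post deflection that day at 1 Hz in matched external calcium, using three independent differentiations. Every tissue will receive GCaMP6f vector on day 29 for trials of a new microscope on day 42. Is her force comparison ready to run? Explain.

Model answer: Giving every specimen a reporter that binds a working signal raises the possibility that no untreated baseline remains. Reporters can alter living cells, and may alter diseased and healthy ones differently. In this heart model, sustained GCaMP6f expression strengthens mutants, probably by buffering calcium, and slightly weakens controls, concealing much of the deficit.

For that to happen, however, the sensor must be present before or while force is measured. Here it arrives a day afterwards, and nothing it does can reach back into the recordings. The day-28 tissues are sensor-free, as a measurement of the mutation's effect requires.

She can proceed without additional arms. She should divide mean mutant force by mean control force within each differentiation, subtract that ratio from one, and report the deficit with its uncertainty across batches.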